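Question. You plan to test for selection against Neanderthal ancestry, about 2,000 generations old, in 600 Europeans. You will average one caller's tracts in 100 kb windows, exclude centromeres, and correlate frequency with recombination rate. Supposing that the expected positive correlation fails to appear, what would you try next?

Model answer. The windows being compared differ in something that also affects the measurement. Whenever an incidental trait raises a reading, cases rich in that trait seem richer in the thing measured. Lung cultures with shallower surface liquid, for example, may seem quicker at transporting nanoparticles merely because the particles have less far to travel.

Here, low recombination leaves longer tracts, which are easier to detect. This probably pulls the correlation downward, so real selection could be dismissed.

I would change the scale of the analysis. Maps of such old, rare ancestry agree weakly between callers at tens to hundreds of kilobases, and well only above several megabases. Their fine-scale correlation with recombination can even turn negative, depending on caller and threshold. I would therefore run several callers, using both mean posteriors and thresholded calls, and separate the scales with a maximal overlap Haar wavelet transform. After finding where the maps agree, I would test against recombination there, inferring selection only if the result held across versions.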